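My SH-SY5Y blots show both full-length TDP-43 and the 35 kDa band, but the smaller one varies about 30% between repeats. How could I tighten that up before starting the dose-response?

I'd standardise the cultures and harvest first, because a few extra dying cells can shift TDP-35 considerably. Some scatter will remain, as 30% isn't unusual for a faint band.

To locate the variation, run one lysate in triplicate alongside your existing independent preps, then repeat on a second gel. If the triplicates agree within about 10 to 15% but the preps don't, look at culture and lysis. If the same lysate varies, look at blotting and quantification.

- For the cultures, seed counted cells within a narrow passage range, use one serum lot, and harvest at 70 to 80% confluence at a fixed time after feeding. Always collect the floating cells, since they can carry much of the fragment. Cleaved PARP will show whether the high samples simply had more apoptosis.

- For lysis, keep the timing and buffer volume constant, add fresh protease inhibitors and freeze single-use aliquots. The fragment can be partly lost in a RIPA pellet, so lysing directly in 2% SDS and sonicating is more consistent if you want total levels.

- For the blot, use a 12% gel to separate the bands, and run 5, 10, 20 and 40 µg once to find a load where both are linear. If full-length saturates, use two exposures or loads.

- For quantification, use identical boxes and local background subtraction. Express the fragment relative to full-length in the same lane, and check each against total protein too, in case your treatment changes full-length levels.

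For the dose-response, put vehicle and every dose from one experiment on the same gel, with equal DMSO throughout. Include an aliquot of one pooled staurosporine lysate (1 µM for about 4 hours) on each gel as a reference. Analyse log ratios with experiment as a blocking factor, which removes shared day-to-day shifts. Even if the scatter persists, I'd go ahead with four independent repeats if you expect twofold effects, and more for subtler ones.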